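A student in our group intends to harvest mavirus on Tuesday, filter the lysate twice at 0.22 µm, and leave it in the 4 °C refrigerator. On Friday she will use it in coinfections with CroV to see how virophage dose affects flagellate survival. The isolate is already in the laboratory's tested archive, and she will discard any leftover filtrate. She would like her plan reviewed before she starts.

The plan is sound. I would object if she meant to freeze the filtrate, since free mavirus loses all infectivity after freezing and thawing. If this were an unarchived isolate needed for months, I would have her integrate it into a suitable host and freeze cloned cells.

Here the particles stay liquid for three days, comfortably inside the two weeks we allow as a working rule, and the isolate is already banked. She should date the tube, include her usual CroV-only and uninfected controls, and use the refrigerated filtrate directly on Friday.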